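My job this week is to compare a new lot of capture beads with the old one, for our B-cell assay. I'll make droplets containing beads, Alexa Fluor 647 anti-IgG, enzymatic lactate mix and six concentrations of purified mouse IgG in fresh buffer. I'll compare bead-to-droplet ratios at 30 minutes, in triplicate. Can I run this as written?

Two assays share these droplets, which makes me ask whether one could help destroy the other's reporter. With this dye and mix, that happens around a subset of live B cells, probably through oxidation. Their IgG becomes unmeasurable, and excluding them biases what's left.

But the loss needs cells as well as mix. My IgG comes purified from a tube, so every droplet is cell-free, and such droplets hold their signal. Both bead lots will see a stable probe.

I'll run it as written, with the same IgG dilutions and exposure for both lots, and accept the new beads if the curves agree within our usual tolerance.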